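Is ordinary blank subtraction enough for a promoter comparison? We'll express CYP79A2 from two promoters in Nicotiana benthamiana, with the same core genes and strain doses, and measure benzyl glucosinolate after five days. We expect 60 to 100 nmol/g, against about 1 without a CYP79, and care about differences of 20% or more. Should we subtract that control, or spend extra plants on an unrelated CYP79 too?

Your blank is made by living leaves, and a biological background can shift under the very treatment being tested. An active CYP79 can indeed wipe out this one, perhaps by competing with host oximes. For a product within a few times the background, subtraction can then hide much or all of the enzyme's contribution.

But that underestimate can't exceed the background itself. Yours would be at most about 1 nmol/g in 60 or more, which is under 2% and far below the difference that you care about.

Subtract as usual and save the plants. Deduct the no-CYP79 mean from both treatments, compare them across biological replicates, and report which promoter yields more with that set of core genes.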